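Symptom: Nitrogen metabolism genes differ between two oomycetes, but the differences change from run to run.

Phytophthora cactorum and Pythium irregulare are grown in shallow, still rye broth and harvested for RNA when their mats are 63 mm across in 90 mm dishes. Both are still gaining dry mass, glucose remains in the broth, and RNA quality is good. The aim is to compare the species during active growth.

Likely cause: The mats may have exhausted their free amino acids. Coverage equals (colony diameter / dish diameter)², so yours is 49%, and half the amino acids can be gone by 20%. Dry mass keeps rising after they run out, and leftover glucose says nothing about nitrogen. Species respond differently to depletion, so it can create or hide differences.

Remedy: Let the spent broth decide the harvest.

1. Fix the broth batch and depth, and save some uninoculated.
2. Sample pilot dishes of each species from 10% to 80% coverage. Check Pythium often, since it can go from half depleted to exhausted in about a day.
3. Filter the broth, precipitate protein, and measure free amino acids with an analyzer. Ninhydrin with a glycine standard is cheaper but also detects ammonium.
4. Divide spent by uninoculated concentration, and schedule harvests where about half or more remains. Try 40 mm mats first, pooling them if necessary.
5. Assay every experimental dish, reject those outside a preset window, and confirm that the species match. A window of 40–70% remaining is reasonable but untested.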